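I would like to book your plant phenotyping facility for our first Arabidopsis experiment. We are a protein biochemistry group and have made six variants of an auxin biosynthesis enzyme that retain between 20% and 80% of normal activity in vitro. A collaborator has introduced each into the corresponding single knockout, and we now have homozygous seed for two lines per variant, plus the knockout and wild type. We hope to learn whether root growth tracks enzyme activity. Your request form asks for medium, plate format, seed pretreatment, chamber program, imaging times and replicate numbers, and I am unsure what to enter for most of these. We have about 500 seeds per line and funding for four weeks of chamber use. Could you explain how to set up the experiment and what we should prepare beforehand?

I would book a two-week pilot of wild type and knockout first, because auxin biosynthesis genes overlap and many single knockouts have nearly normal roots. Compare 16-hour days with three days of darkness followed by four of continuous light. On vertical plates, that switch can make roots of the mild mutant taa1 (wei8) wander and lose their meristems. Your knockout may respond differently, so include taa1 as a positive control. Also include plates with 1 µM ACC, an ethylene precursor that exposes defects in such mutants. Use the remaining fortnight for all 14 lines under whichever condition separates the controls best. If none does, you may need a double mutant background.

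On the form, enter half-strength MS with 1% sucrose, 0.5 g/L MES and 1% agar, pH 5.7, in vertical 12 cm square plates. For pretreatment, request ten minutes in 20% household bleach, five sterile rinses, three days at 4 °C in darkness and two hours of light to trigger germination. Choose 22 °C and about 100 µmol/m²/s for both programs, and daily imaging from days three to seven, starting after the dark period ends.

Request three staggered sowings of 20 seeds per line per condition, spread over shuffled plates that each include both controls. Compare growth between days four and seven, which reduces the influence of germination timing, and treat sowings as your replicates. On day seven, also score wandering (downward distance divided by root length) and request confocal images of propidium iodide-stained tips.

Beforehand, check germination and ask your collaborator for similarly aged seed and, ideally, the knockout complemented with the unmodified enzyme. Plan to measure root expression in every line, since differences between insertions can outweigh your activity range. Even 20% activity may give full rescue.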